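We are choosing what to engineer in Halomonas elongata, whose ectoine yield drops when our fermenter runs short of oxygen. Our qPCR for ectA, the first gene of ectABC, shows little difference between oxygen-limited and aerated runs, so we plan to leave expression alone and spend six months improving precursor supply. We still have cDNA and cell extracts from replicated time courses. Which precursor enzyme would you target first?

Hold that choice until you have measured ectB and ectC. Your plan assumes the entire operon holds steady, but you have evidence only for ectA. Premature termination or faster decay could deplete downstream RNA while ectA looks normal.

Assay all three across the stored time courses, and compare each gene's fold change and confidence interval with ectoine per cell. If one falls before or with yield, confirm it using a second amplicon and test restoring its expression. If every interval excludes a meaningful drop, precursor supply becomes a more reasonable investment.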